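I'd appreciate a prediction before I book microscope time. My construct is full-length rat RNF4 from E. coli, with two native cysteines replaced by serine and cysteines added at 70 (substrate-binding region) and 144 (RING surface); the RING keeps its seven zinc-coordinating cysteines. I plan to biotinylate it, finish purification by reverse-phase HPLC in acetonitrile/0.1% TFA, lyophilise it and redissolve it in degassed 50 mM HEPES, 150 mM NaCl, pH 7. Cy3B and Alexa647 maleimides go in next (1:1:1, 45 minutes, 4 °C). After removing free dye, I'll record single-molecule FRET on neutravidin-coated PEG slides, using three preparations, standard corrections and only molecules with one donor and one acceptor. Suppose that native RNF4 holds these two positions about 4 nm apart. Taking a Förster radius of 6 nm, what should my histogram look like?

At 4 nm with a 6 nm Förster radius, I calculate an efficiency of 1/(1 + (4/6)^6), or about 0.92. That requires a folded RING with dyes at 70 and 144.

Could the maleimides attack the RING cysteines? Bound zinc would largely protect them during a short, cold reaction with so little dye. But the preceding HPLC runs at about pH 2, which protonates those cysteines and separates the released zinc from the protein. The redissolving buffer supplies none, and trace contamination won't plausibly provide two ions per chain. I therefore expect an unfolded RING and nine available cysteines.

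If they react similarly, only one of 36 possible pairs is the intended one, roughly 3% of doubly labelled molecules. Even a severalfold preference leaves that a minority. Selecting one donor and one acceptor doesn't establish where they sit, and all three preparations would share the fault.

So I expect a broad, heterogeneous histogram across intermediate to high efficiencies, rather than a clean native peak at 0.92. Neighbouring RING cysteines could give plenty of signal near 0.9, misleadingly resembling success.

Before booking, I'd replace HPLC with size exclusion at neutral pH, without EDTA. Alternatively, I'd refold under reducing conditions with slightly more than two zinc equivalents, then remove reductant and excess zinc before labelling. Adding zinc afterwards cannot rescue alkylated cysteines. I'd confirm dye positions by peptide mapping and check ubiquitination activity, after which a peak near 0.9 is a reasonable expectation.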